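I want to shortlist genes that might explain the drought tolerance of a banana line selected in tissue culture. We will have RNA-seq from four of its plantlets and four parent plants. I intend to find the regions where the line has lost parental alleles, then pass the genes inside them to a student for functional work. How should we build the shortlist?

A shortlist built quickly from variants shared by all replicates could omit every gene in the line's commonest loss. Cultured banana plantlets can be chimeric or carry different large losses, and one sample keeping the alleles removes the whole region. That rule belongs to point markers.

Instead, map each plantlet's homozygous stretches at sites heterozygous in all parent samples. Keep stretches covering neighboring genes, even those appearing once. Genotype DNA from dozens of plants, adding multiple organs from a few. Then shortlist genes from confirmed regions, and give your student genotyped plants.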